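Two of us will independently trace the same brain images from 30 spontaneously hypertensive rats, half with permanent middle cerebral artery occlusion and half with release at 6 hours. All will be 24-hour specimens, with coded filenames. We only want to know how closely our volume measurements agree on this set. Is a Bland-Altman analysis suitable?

Your set mixes an insult left in place with one reversed late, and these should not be assumed equivalent, because reversal can add damage. Release at 6 hours can produce infarcts about 1.5 times the permanent size, despite a plateau at earlier times. Reports conflict, so someone using one group to stand for the other would need to check.

That error requires a comparison between animals, however, and each of your comparisons is between two tracings of one brain. Any tissue lost to reflow is in the image that you both see, and any difficulty in tracing it is part of the agreement that you want to measure.

Go ahead with the usual analysis. Plot each pair's difference against its mean, inspect the spread as usual, and report the average difference and 95 percent limits of agreement.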